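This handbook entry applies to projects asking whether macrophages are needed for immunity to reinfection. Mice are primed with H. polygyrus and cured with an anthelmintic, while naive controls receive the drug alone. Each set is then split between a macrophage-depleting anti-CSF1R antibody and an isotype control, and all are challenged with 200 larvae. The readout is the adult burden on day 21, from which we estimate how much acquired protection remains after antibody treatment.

1. Name primed depleted versus primed isotype mice as the main comparison before starting. Hosts with impaired macrophages can die with gut bleeding when larvae leave the intestinal wall on days 7–9. The usual interaction test needs all four groups, and naive depleted mice may never reach day 21.

2. Pilot a few depleted animals that are naive and challenged, primed and challenged, or left unchallenged. Immunity may not prevent deaths under depletion, and the unchallenged mice reveal effects of the antibody alone. The warning rests on limited evidence from CCR2 deficiency and clodronate, so establish the risk with this antibody in our colony.

3. Settle humane endpoints in advance. On days 6–10, check closely for weight loss, pallor, hunching and bloody faeces, so that affected mice are culled promptly. Inspect each casualty's intestine for haemorrhage.

4. If the pilot loses mice, add a day 5–6 collection of the vulnerable group and matched comparators. This captures larval establishment and cell recruitment before emergence, but cannot measure expulsion. Any reduced dose must apply to all groups and be piloted separately.

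5. Report the main difference in burden with its confidence interval. Include the naive isotype counts, because they show that the larvae were infective.

6. Compute protection as 1 − (primed mean / naive mean), and state if isotype mice supplied the denominator for depleted mice. Reserve the interaction test for experiments in which every group is largely intact.

7. Tabulate survival alongside burdens. Enter a lost group as unavailable, since zero would read as clearance. Warn that a handful of survivors may be unrepresentative.

8. Confirm that intestinal macrophages were reduced, and examine the wall for live worms. Failed depletion or hidden worms could make the cells seem unnecessary.

9. Interpret deaths separately from burdens, because cells that are dispensable for removing worms may still be needed to survive them.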